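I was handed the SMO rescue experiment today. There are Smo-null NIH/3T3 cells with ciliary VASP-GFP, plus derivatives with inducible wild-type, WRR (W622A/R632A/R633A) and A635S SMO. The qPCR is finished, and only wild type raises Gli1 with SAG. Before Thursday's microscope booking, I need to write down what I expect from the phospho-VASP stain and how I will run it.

My first impulse is to put both mutants beside the null, but the qPCR only tells me about transcription. WRR can fail there and still push this reporter down. I will predict low for wild type and WRR, high for null, and weakened suppression for A635S, whose new serine may let PKA phosphorylate it and let go. Other groups' results are mixed, so I need to check this pattern here.

I will confirm comparable ciliary SMO, then use SAG for 24 hours and forskolin for 15 minutes, both initially at 100 nM. The forskolin response must be intermediate and sensitive to H89. My readout will be ciliary phospho-VASP over GFP, each corrected by its surrounding ring, with one mean per biological replicate.

If WRR stays low, I will test Gαi/o involvement with 100 ng/mL pertussis toxin for 16 hours, using SSTR3 to show that the treatment worked. I expect suppression to persist. Even then, I cannot claim normal PKA binding. I will show both readouts and leave the mechanism open.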